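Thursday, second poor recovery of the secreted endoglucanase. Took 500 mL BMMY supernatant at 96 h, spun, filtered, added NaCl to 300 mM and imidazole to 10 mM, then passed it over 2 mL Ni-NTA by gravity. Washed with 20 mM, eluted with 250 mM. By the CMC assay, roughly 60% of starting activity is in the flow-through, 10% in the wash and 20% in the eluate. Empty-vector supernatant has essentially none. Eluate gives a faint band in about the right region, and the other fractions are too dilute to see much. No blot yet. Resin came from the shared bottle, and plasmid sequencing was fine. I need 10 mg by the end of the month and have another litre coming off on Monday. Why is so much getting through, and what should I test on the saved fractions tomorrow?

My best bet is the medium. I never adjusted the pH, and BMMY at 6 or below weakens His binding, while its components compete for or strip nickel. Tired resin comes next, then a clipped or hidden tag. With 90% of the activity accounted for, inactivation isn't the problem.

Tomorrow I'll check the flow-through pH, then:

1. Batch-bind 5 mL portions for an hour with 100 µL fresh resin, comparing untreated, adjusted to pH 7.8 and spun, and exchanged into phosphate and salt at pH 7.8 without imidazole. I'll assay unbound and eluted activity. Rescue by adjustment implicates pH, and rescue only by exchange implicates competitors.
2. Repeat the exchanged condition with shared resin. Worse binding means replacing or recharging it.
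3. Blot TCA-concentrated flow-through beside eluate with anti-His, loading equal activity as measured before precipitation. A much weaker flow-through signal means tag loss.

If the tag is missing or nothing restores binding, I'll use ion exchange after desalting, or hydrophobic interaction.

Otherwise, Monday's litre gets concentrated, exchanged and batch-bound to 5 mL fresh resin, and I'll rebind the saved flow-through too. I also need the eluate's protein content. If it's mostly my enzyme, about 1 mg implies 15 mg across both harvests, barely enough after losses, so anything less means starting another culture now.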